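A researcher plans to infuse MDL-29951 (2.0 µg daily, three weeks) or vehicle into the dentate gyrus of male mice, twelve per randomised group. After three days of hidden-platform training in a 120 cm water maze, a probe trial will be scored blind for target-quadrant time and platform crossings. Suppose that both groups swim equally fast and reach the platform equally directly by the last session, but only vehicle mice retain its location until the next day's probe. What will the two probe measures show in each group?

Let's ask what else the treatment could do to a swimming mouse. MDL-29951 is used as a GPR17 agonist, but it also blocks the glycine site of NMDA receptors, so we might worry about sedation, coordination, vision or motivation. An effect large enough to spoil the probe should also slow swimming or make the final training paths less direct. We have neither, so that explanation is unlikely. The NMDA action does matter for assigning a mechanism, but it doesn't change the predicted scores.

What about the cannula, solvent and repeated handling? These can injure the dentate gyrus or stress the animals, but both groups receive them, and our vehicle mice still learn and remember. They cannot readily account for the difference.

Now we remove the platform. Vehicle mice should concentrate their search where it used to be, spending well above the chance level of 25% in the target quadrant, perhaps 35–50% as a rough estimate, and crossing the site several times in a typical one-minute probe. Treated mice, having lost the location, should spend about 25% there and make fewer crossings, though some will occur by accident. Crossings will be the noisier measure because they are small counts. With equal speed and final training performance, we would read this pattern as impaired overnight retention or retrieval of spatial memory.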